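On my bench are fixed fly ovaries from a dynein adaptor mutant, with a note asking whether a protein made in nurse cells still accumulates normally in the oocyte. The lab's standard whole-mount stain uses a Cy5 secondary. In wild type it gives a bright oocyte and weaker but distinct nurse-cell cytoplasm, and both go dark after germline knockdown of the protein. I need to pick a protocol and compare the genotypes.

This pattern develops as transport concentrates protein in the oocyte and leaves less at its source. Had the wild-type nurse cells been blank, I could have missed a loss there while residual transport kept mutant oocytes bright, and I would be trying tyramide amplification. But I can already see them, and the knockdown tells me their signal is real. Cy5 will therefore do, and it keeps my measurements roughly linear. I'll stain the genotypes together, image matched stages at identical unsaturated settings, and measure nurse cells and oocytes separately.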